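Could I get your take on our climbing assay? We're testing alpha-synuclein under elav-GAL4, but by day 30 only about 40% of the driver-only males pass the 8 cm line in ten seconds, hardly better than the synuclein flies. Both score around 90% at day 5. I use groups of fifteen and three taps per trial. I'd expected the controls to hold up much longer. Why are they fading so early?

Most likely your cutoff is too demanding for normal ageing. Flies slow considerably by day 30, so 40% is plausible, especially at 29°C. Test days 10, 15, 20 and 25, and film trials to score height climbed, or allow 20 seconds.

If controls still look poor, check these:

- The driver or its background may impair climbing. Age wild type and UAS-only males alongside, and backcross if they do much better. Controls should be outcrossed progeny, with the driver from the mother if it's X-linked C155.
- Handling hits old flies harder. Avoid CO2 for 24 hours, allow 15 minutes to settle, test at a fixed hour, and flip every two days.

If the curves still overlap, confirm expression by western blot, since some synuclein lines give weak phenotypes.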